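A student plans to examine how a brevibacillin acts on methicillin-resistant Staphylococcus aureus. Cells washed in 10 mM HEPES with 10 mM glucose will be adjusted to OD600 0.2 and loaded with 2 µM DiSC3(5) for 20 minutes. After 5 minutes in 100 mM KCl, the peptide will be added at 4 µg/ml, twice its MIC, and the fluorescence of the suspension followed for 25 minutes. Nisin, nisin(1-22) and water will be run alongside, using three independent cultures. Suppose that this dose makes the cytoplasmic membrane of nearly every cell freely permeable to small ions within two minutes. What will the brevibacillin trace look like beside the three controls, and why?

I start with the dye. DiSC3(5) is a lipophilic cation that accumulates in polarized cells and quenches itself, so losing the potential releases it and raises fluorescence. Glucose keeps the washed cells energized, and HEPES buffers them without carrying ions across the membrane. The dye also sticks to plastic and bleaches, but that usually gives modest drift, which the water trace will reveal.

Could the KCl discharge the cells before the peptide arrives? It would have to remove most of the potential to hide the response. However, S. aureus holds several hundred millimolar potassium, and energized cells with intact membranes keep pumping protons. I would expect some baseline shift, with plenty of quenched dye remaining. Once small ions pass freely, the remaining gradients run down and the potential collapses.

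Could the cationic lipopeptide interfere with the dye directly? At roughly 2.5 µM, it would have to quench most of the released dye to erase the rise. Their like charges make strong association unlikely, and any displacement of membrane-bound dye would tend to add to the signal.

I also wonder about lysis, since burst cells would release dye too. But the assumed ion permeability already releases it within minutes, so subsequent lysis would add little. It limits only the interpretation, because this trace cannot show whether the depolarized cells remain structurally intact.

I therefore expect the brevibacillin trace to rise steeply within the first few minutes, lagging slightly behind permeabilization as the dye leaves, and then to hold a high plateau for the rest of the 25 minutes. Nisin at an effective dose should give a similar rise through its lipid II-dependent pores, though its speed and height may differ. Nisin(1-22) binds lipid II but lacks the C-terminal portion needed for pores, so it should stay near the low, roughly flat water trace.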